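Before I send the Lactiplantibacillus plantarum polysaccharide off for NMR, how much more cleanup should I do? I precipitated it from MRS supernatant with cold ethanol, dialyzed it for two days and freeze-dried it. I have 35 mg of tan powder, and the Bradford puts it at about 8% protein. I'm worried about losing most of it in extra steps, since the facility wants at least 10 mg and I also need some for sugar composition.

I would do one round of enzymatic cleanup, but first check how much of the powder came from the medium. MRS contains yeast extract mannans that survive both ethanol precipitation and dialysis, and they can confuse the spectrum more than 8% protein will.

Ask for a quick proton spectrum on about 5 mg in D2O, which you can recover afterward. Compare it with uninoculated MRS processed identically. Shared anomeric signals, particularly around 4.9 to 5.3 ppm, would point to mannan.

If the background is small, keep 5 mg in reserve and treat the rest as follows:

- Dissolve it at about 5 mg/mL in 50 mM Tris, pH 7.5, with 5 mM magnesium chloride, and spin out anything insoluble.
- If there is a distinct 260 nm peak, treat with DNase and RNase for a few hours at 37 °C.
- Add proteinase K to 50 to 100 µg/mL and incubate overnight at 37 °C with 0.02% azide to prevent growth.
- Precipitate with three volumes of cold ethanol, redissolve, dialyze against water for two days at a 10 to 14 kDa cutoff, and freeze-dry.

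Even 50% recovery leaves 15 mg, enough for NMR plus the 1 to 2 mg usually needed for sugar composition. Rinse the tubes and dialysis bag, and keep all supernatants until you have weighed the product. Around 2 to 3% protein is generally workable, and a faint tan color is acceptable. TCA precipitation at 10 to 12% is a fallback if protein stays high, but it can cost you polysaccharide and acid-labile groups.

If mannan dominates, removing protein won't help. Size exclusion can work if the polymers differ enough in size, but I would regrow in a defined or semi-defined medium without yeast extract. For a full structure, that is usually easier than rescuing a small, mixed preparation.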